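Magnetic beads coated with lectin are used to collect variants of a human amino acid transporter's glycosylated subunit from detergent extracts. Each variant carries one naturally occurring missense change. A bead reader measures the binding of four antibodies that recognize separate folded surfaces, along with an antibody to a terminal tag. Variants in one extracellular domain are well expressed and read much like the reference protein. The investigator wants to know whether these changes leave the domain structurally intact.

**1. Do the bead readings settle the matter?**

No. Like a lysate ELISA, the beads display protein that has been removed from its membrane and enriched by lectin. That handling might change which epitopes or molecules are seen. The count of apparently misfolded variants can be severalfold higher when the protein stays in cells.

**2. What experiment should come next?**

Run the antibodies on fixed, permeabilized cells by flow cytometry, making sure to test the normal-looking variants. Rechecking only poor binders cannot uncover what the beads missed. Keep both assays in their linear ranges and score each as 100 × (variant − mock)/(reference − mock). Among variants with at least about 40% of reference expression, suspect global misfolding wherever all four antibodies score under 50%.

**3. How should a variant that fails only in cells be reported?**

If replicates confirm the difference, call it format-dependent and examine an independent property, such as delivery to the plasma membrane. Neither instrument is definitive. How often formats disagree is poorly established, so compare them domain by domain.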